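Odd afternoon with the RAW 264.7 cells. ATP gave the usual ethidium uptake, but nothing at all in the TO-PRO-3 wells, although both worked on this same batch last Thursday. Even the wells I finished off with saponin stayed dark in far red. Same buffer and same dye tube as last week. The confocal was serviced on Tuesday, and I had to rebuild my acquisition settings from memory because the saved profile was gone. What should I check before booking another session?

Check the rebuilt far-red settings first. Saponin should let TO-PRO-3 stain nuclei regardless of P2X7, so dark wells point to detection, and the ethidium result says your cells are fine.

- The likeliest fault is a wrong setting. TO-PRO-3 needs the 633 or 640 nm laser, a matching dichroic and collection at roughly 650 to 720 nm. Check that the detector is enabled with sensible gain. Last Thursday's raw file should hold all of this in its metadata, and most confocal software can reapply it directly.
- The service may have left the red laser off, disconnected or misaligned. Ask the facility whether anyone has imaged far red since Tuesday, and borrow five minutes with a known Alexa Fluor 647 slide or beads. If that stays dark with the old settings, they need the engineer back.
- A dilution slip or spoiled dye is less likely. Add freshly diluted 1 µM TO-PRO-3 to saponin-treated cells and check on another instrument with a Cy5 channel. If they are dark there too, replace the tube.

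Judge the signal on screen, because far red is barely visible through eyepieces. Start the next session with a saponin well before adding ATP to anything, and export the working profile to your own drive. If the laser needs repair, carry on with ethidium.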